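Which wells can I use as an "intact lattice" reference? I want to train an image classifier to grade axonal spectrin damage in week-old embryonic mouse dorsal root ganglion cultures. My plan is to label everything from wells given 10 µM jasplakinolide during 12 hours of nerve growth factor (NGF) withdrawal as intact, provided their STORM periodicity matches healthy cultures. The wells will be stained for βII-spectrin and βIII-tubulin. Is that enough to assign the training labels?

**Best answer:** Measure spectrin coverage as well as periodicity before you assign any labels. In these neurons, your treatment keeps the periodic pattern, yet some stretches of tubulin-positive axon lose spectrin staining. Those wells could pass your test and teach the classifier that bare stretches are intact. Withdrawal without the drug reduces order and leaves coverage unchanged at 12 hours, so you have two distinct changes to represent.

Draw your sample of single distal axons from the tubulin images, or you will favor those with unbroken spectrin. Make binary widefield masks, skeletonize the tubulin, register it to spectrin, and compute stained skeleton length over total skeleton length. Inspect each gap to make sure that tubulin is continuous and in focus.

Calculate STORM periodicity on its own, documenting your rule for empty segments. Averaging them in would label missing spectrin as disordered spectrin. Compare both quantities with matched vehicle wells, with and without NGF.

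Take your intact reference from the NGF-fed vehicle wells, and give every training axon one label for coverage and another for order.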